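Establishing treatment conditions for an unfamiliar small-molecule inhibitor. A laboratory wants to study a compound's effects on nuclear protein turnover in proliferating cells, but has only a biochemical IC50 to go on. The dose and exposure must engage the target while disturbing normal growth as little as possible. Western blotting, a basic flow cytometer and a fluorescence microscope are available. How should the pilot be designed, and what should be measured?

Run a dose and time pilot measuring target engagement and proliferation together, then choose the lowest dose and shortest exposure giving near-maximal engagement.

1. Treat cells at 30 to 50% confluence with about seven threefold steps upward from the IC50, since cellular potency is often much weaker. Stay at or below roughly 10 to 30 µM, with matched DMSO at 0.1% or less.

2. Blot for a direct substrate or proximal marker at 1, 6 and 24 hours, including a known inhibitor or knockdown if possible. Without a marker, try a cellular thermal shift assay by western.

3. At the same times, measure DNA content, EdU incorporation (10 µM, 30 minutes) and phospho-histone H3. DNA profiles alone can look normal when all phases slow together. At shortlisted doses, check that cells still advance by pulsing separate dishes with EdU before treatment, then washing into drug or vehicle. Follow the labelled cells by flow at 0, 3 and 6 hours to see whether treated cells gain DNA as fast as controls.

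4. Count cells at 24 and 48 hours, inspect their morphology, and check cleaved PARP and γH2AX for apoptosis and DNA damage.

5. Repeat the best two conditions three times, then try a cycloheximide chase (about 50 µg/mL, up to eight hours). Blot both whole-cell and nuclear samples so that relocation is not mistaken for degradation, normalising to total protein.

If every effective dose impairs growth, work in the interval before that begins, or compare cells at matched cycle stages by microscopy. Confirm key findings with a chemically unrelated inhibitor or genetic depletion.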